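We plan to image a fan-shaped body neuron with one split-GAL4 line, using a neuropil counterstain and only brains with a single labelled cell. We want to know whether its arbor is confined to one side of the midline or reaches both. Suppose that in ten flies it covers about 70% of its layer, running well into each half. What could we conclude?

A neighbouring cell's branches would be the obvious worry, but your single-cell brains exclude that. You are also describing natural anatomy through one label carried by living cells, and such labels can reshape their targets in every animal alike. A split-GAL4 line can apparently truncate arbors, possibly through toxicity, so that a neuron spanning its layer seems to cover only part.

That misleads when a conclusion rests on where branches are missing. Yours rests on where they are present. Your line might well shorten this cell, but losing branches cannot carry a one-sided arbor across the midline. Whether the normal coverage is 70% or 100%, your answer is the same.

Go ahead with this line. Locate the midline from the counterstain, follow the branches into both halves, and report that the neuron innervates both sides.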